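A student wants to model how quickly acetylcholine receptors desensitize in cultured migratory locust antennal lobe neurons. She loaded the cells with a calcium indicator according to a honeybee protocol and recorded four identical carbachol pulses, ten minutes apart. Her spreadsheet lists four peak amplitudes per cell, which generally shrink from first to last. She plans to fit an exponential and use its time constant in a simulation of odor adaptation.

**1. What would an immediate fit get wrong?**

It could assign dye loss to the receptors. These neurons rapidly pump out several common AM-ester indicators and trap them in compartments where they no longer follow cytosolic calcium. Peaks can then shrink without any desensitization, and flattening the baseline will not bring the signal back.

**2. How should she obtain traces worth fitting?**

She should record again with Cal-520 AM, which loads these neurons well. She washes for 10 minutes in L15 containing 10 mM HEPES (pH 7.3), then incubates in that medium with 8 µM dye for 90 minutes at 30 °C. Evidence against other dyes is qualitative and supplies no loss rate to correct by.

**3. How can she tell whether a remaining decline is biological?**

She gives 5 µM calcimycin, an ionophore that bypasses receptors, to separate dishes at the times of the first and last pulses. A weaker late response calls for shorter sessions or different loading. Strong, similar responses with diffuse, stable resting fluorescence make a biological explanation credible.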